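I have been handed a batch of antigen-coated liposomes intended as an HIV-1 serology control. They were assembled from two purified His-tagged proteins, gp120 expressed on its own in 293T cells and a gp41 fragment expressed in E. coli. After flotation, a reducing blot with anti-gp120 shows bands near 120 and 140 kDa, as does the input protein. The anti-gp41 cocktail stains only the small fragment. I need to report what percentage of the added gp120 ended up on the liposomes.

The first decision is whether both bands belong in the gp120 total. If these were particles budded from cells expressing full-length Env, I would suspect uncleaved gp160 at 140 kDa, since a cocktail can miss precursor while staining free gp41 well. Here the two proteins were expressed separately in different hosts. They were never one chain, so there is no precursor to miss. The doublet was also in the gp120 stock before mixing. I will read it as gp120 glycoforms and do ordinary densitometry.

1. I will look up the volume of gp120 stock added and the total volume of liposomes recovered, because the comparison has to be between total amounts.

2. I will load a twofold series of that same stock on one reducing gel, together with two or three dilutions of the floated liposomes. Uncoated liposomes will serve as the blank. Protein taken through flotation without lipid will show whether any free gp120 carries over into the top fraction.

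3. I will probe with anti-gp120 and use an exposure in which neither band is saturated.

4. In each lane, I will measure both bands together and subtract the local background. The stock series gives a curve of signal against equivalent stock volume, and I will use only sample lanes inside its linear range.

5. For each usable lane, I will multiply the equivalent stock volume by the dilution factor and by the ratio of recovered volume to loaded volume. Dividing by the stock volume originally added and multiplying by 100 gives the percentage recovered on liposomes, from which I will subtract any carryover.

I will report the mean and spread across dilutions, state that both bands were summed, and note that liposomes lost during flotation lower the figure. No additional antibody or digest is needed to answer this question.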